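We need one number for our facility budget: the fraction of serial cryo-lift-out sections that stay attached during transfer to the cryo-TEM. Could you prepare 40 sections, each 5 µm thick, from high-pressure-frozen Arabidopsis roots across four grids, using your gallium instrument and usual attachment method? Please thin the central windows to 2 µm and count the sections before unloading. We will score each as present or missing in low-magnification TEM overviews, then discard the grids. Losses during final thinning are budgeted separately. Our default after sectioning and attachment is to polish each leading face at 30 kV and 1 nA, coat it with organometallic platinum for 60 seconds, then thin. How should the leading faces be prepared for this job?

You only need present or missing, so my first thought is that we could skip the face preparation. Polishing and platinum mainly protect the leading edge and limit curtaining during thinning. Curtains won't hide a 2 µm slab in an overview, and anything lost during thinning drops out before we count.

But the number depends on how strong the joints are, so does either step touch them? At cryogenic temperature, the platinum precursor doesn't deposit only where a beam writes. It condenses on cold surfaces exposed to the needle, which would include the section ends, the neighbouring grid bars and the seams between them. The rate depends on the geometry, but in 60 seconds I'd expect hundreds of nanometres to a micron or more. That's substantial beside a 5 µm section, and could rival the small bridges of material holding it on. Then we thin only the central window, so the coating at the ends stays there for the transfer.

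Could its weight matter? Even a section 50 µm square weighs only about ten nanograms, so a jolt produces very little force, with or without the coat. Grid flexing and cracking at the joints seem likelier ways to lose one. A layer bridging those joints could brace them, or perhaps add stress. We haven't measured which, but uncoated sections could give you a retention rate that doesn't apply to your routine work.

What about keeping the coat and dropping the polish? At 1 nA, removing around a hundred cubic microns takes a minute or a few, so we'd save perhaps an hour or two over 40 sections. However, polishing shapes the surface the coat sticks to, and it can remove or redeposit material near the joints. That's a small saving against the whole lift-out job, and it would leave the same doubt about your number.

So let's keep your default for all 40: polish each leading face at 30 kV and 1 nA, coat with platinum for 60 seconds, then thin.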